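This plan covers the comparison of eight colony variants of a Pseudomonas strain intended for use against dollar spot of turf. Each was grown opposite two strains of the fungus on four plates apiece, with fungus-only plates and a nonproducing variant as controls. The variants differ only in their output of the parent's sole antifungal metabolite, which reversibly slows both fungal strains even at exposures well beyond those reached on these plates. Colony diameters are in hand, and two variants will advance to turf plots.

Colony size misleads when some candidates may kill while others merely restrain, and regrowth on fresh agar is then needed to separate them. Here all candidates act through one metabolite whose effect is reversible throughout the relevant range, so diameter captures the difference of interest. The standard analysis therefore applies. Percent inhibition will be 100 × (control diameter − paired diameter)/control diameter, reported with its mean and spread for each fungal strain. The two variants that exceed the nonproducer by the most across both strains will advance.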